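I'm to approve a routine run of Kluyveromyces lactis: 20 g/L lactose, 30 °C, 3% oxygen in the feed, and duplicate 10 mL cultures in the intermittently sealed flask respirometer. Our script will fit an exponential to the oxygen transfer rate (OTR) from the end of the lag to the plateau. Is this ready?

The script assumes steady supply conditions, yet the stock feeding the culture is small. Drawing down a small stock reduces the push behind delivery, which can smear out an otherwise abrupt limit.

Here the stock is headspace oxygen, and any given uptake takes seven times the share it would from air. Such depletion probably contributes to the hours-long shoulder of methanotroph cultures on similar gas. I don't know that this yeast follows suit, but if it does, the script will count restricted growth as exponential and report too low a rate.

I'll change the plan to allow for gradual rounding. The fit must stop where ln(OTR) stops being linear, wherever the plateau begins. I'll keep the raw oxygen signal to look for closure dips and longer drift, and run 5, 10 and 20 mL fills. If transfer is responsible, the fullest flasks should slow first and level off lowest.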